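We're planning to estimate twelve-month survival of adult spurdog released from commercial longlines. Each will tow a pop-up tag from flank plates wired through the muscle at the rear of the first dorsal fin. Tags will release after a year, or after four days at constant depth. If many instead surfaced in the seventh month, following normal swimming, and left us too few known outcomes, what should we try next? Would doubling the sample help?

Best answer: Every one of your outcomes depends on soft tissue holding a loaded wire until the end of the study. Under months of pulling, a narrow anchor can inch through such tissue. Because that damage accumulates, attachments made alike tend to fail at similar ages, and adding animals mostly adds more short records.

The muscle you have chosen is thin, and wires can pass gradually out of it in about six to seven months, probably driven by tag drag. Scoring those endings as deaths would understate survival. Scoring them as alive when last observed is better, but tells you little about the remaining months. Retrieve what tags you can, since plates and harness still hanging from one suggest that it pulled out, and list those separately from captures and constant-depth releases.

Before paying for more tags, change the anchorage: the front wire should go through the cartilaginous base of the first dorsal spine. That can keep a tag on for a year, though the evidence is thin and comes from large pregnant females. Open a carcass the size of your fish to establish a safe depth. Then seat the plates with their front holes over the spine's base, and push the first hollow needle across through the cartilage, above the vertebral column and clear of the hard spine. Insert the second parallel to it, through muscle one hole spacing behind, and wire the plates together.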